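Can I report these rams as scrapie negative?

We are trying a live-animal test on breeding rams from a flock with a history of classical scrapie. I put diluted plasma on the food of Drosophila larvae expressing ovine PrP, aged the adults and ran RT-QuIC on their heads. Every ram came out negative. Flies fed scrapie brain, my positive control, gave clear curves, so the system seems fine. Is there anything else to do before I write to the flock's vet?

Your samples are plasma, but your positive control is brain. Infected brain gives PrP flies both seeding activity and disease, whereas infected blood can speed climbing loss and death with no detectable seeding. Your negatives therefore cannot clear these rams.

Repeat the feeding with ovine PrP flies and non-PrP flies carrying the same driver. Include buffer and plasma from confirmed infected and uninfected sheep, matched for anticoagulant and storage. Spiking plasma with brain would just recreate your current problem.

For each condition, repeatedly tap down three vials of 15 age-matched, mated females as they age. After a fixed interval, count flies in the top and bottom zones and calculate (N + top − bottom)/(2N), where N is the total. Fit one slope per vial. A ram is presumptively positive if its plasma causes significantly steeper decline than uninfected plasma in PrP flies alone, whatever the heads show. Shorter survival by log-rank test adds support.

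This rests on few donors and has no validated cutoff. Check your rule on blinded known samples, and confirm positives independently in the rams.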